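When a score responds to an incidental property of the sample, replication only makes the resulting error more precise. Fluorescence anisotropy, for example, detects protein through the slowed tumbling of a bound probe. Nucleic acids in cell extracts also raise the reading, probably by increasing viscosity. Extra wells reproduce that false signal, so the extract must be treated before the assay is calibrated.

Worked case.

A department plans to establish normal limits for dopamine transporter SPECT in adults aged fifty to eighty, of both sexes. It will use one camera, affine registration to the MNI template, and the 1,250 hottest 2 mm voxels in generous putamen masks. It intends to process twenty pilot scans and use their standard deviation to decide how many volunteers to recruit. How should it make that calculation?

The calculation depends on what the spread contains. Head size contributes to these ratios as nucleic acid does to anisotropy. With striatal volume proportional to intracranial volume^0.4, small heads have oversized striata after registration, and a fixed count reads only their hottest centres. They score high and large heads score low. The pilot would overstate the variation in binding, and no number of volunteers would stop the resulting limit from favouring a normal verdict in small-headed patients.

Nothing can be removed from the specimen here, so the correction belongs in the analysis, ahead of any planning. Calculate each pilot scan's native-to-template affine determinant, DET, and average N = round(1250 × DET^0.6) voxels per side. A DET of 1.3 gives 1,463, and 1.6 gives 1,657. Estimate the standard deviation from the corrected lower-side ratios, and choose the sample size for the precision wanted in the limit. Apply the same scaled count to every later volunteer and patient.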